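Stained muscle fibres can lie in perfect rows in a zebrafish larva given a muscle-wasting steroid. Warm such larvae shortly before fixation, however, and fibres come loose, probably because swimming strains them. Tissue examined only at rest can look sounder than it is.

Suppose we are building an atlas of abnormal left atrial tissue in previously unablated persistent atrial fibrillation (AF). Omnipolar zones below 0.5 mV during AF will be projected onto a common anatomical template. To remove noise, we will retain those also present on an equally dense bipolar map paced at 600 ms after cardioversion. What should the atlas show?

The filter admits only abnormalities that are visible without exertion, so those needing provocation will be lost. The slowly paced atrium stands in for the quiet larva, and rapid beating for the swim, although here the challenge reveals a reversible electrical change. The atlas will show too little abnormal tissue, with rate-dependent regions erased as noise.

Absence at 600 ms does not establish noise, since nearly 90% of such zones re-emerge at 250 ms. Acquire both paced maps with the same catheter and pacing site, accepting only 1:1 capture. Give the atlas separate layers for fixed zones (low at 600 ms), functional zones (low only at 250 ms) and unconfirmed zones (normal at both).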